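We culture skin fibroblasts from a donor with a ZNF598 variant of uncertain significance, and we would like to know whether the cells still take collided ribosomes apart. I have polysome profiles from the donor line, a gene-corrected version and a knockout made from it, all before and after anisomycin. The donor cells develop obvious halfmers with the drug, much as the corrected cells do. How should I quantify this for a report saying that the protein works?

Hold that conclusion, because anisomycin induces halfmers even in ZNF598-knockout cells. The response that needs ZNF598 is polysomes falling while both 60S and 80S rise.

Measure those three as shares of total ribosomal absorbance, leaving halfmers aside. With Δ as the drug-induced change in each share, percentage activity retained is 100 × (Δdonor − Δknockout)/(Δcorrected − Δknockout). Average the measurements that distinguish your controls clearly above replicate noise. The evidence comes from neuroblastoma cells, so first confirm that your fibroblast knockout blunts all three changes.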